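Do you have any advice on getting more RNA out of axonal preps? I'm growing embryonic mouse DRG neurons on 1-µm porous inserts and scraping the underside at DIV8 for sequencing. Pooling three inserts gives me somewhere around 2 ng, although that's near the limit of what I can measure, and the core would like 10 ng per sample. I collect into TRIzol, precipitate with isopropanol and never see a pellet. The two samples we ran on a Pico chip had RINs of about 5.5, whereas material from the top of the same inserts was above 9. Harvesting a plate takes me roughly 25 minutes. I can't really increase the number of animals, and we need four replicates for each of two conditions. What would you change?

I'd switch to a low-input library kit, since 2 ng is plenty for SMART-Seq or similar. Your RINs may also be fine, because axons contain relatively little rRNA and typically score low.

1. Ask the core about a random-primed picogram-input kit, such as SMARTer Stranded Pico, which also tolerates partial degradation.
2. Add 15 µg GlycoBlue before the isopropanol, chill overnight and spin for 30 minutes at 4 °C. Alternatively, use a micro column and elute in 10 µl.
3. Lyse each insert immediately after scraping, leaving the others in medium, so nothing waits 25 minutes.
4. Keep all four replicates per condition rather than pooling further, and harvest both conditions together.

Pilot one sample first, checking by qPCR that Actb is present and nuclear transcripts such as Neat1 are depleted.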